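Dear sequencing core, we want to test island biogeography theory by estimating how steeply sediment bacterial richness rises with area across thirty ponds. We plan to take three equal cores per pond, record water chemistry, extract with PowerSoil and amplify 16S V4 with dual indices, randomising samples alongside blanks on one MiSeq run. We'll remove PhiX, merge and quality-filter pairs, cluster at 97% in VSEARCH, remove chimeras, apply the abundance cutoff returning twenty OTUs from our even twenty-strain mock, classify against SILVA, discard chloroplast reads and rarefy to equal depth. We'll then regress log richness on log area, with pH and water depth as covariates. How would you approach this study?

Let's picture a bacterium that lives only in one of the larger ponds and ask whether it reaches our regression. First it has to land in a core. Three cores cannot census a pond, but equal effort stops large ponds looking richer simply because we sampled more mud. Our slope therefore describes richness per standard sample, which is a reasonable test of an island effect.

Next, its DNA must be extracted and amplified. Tough spores and primer mismatches will cost us some taxa, and 97% clustering will merge close relatives, but we have no strong reason to expect those losses to track area. Randomisation and blanks address batch effects and contamination, while discarding chloroplasts before rarefying stops algae from consuming our standardised depth.

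Then it meets the abundance cutoff. Each mock strain makes up roughly 5% of its community, so we can raise the threshold until every artefact disappears without losing anything real. Sediment is very different, with perhaps thousands of genuine taxa each below 0.1%. If the cutoff landed there, for illustration, a taxon with forty reads in fifty thousand would vanish. The mock cannot warn us because it has no rare members. Yet rare taxa are where we would expect much of any area effect, and a richer pond may push more of them below the threshold. We could flatten or even reverse the slope, and rarefying afterwards would restore nothing.

I would make one change: drop the cutoff tuned to twenty OTUs and use only minimal filtering, such as removing study-wide singletons, keeping the mock to monitor errors. Some spurious OTUs will survive, but at equal depth on one run they should distort the comparison less than deleting the rare community would. I am fairly confident that the original cutoff risks understating the slope, though I cannot say by how much.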